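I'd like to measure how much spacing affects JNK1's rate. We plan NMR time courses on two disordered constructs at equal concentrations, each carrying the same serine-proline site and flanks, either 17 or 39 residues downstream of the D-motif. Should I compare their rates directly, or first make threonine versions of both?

Comparing near with far can mislead when something else changes along with distance, because distance then takes the credit. That happens in c-JUN, whose near sites are serines and whose far sites are threonines. But the mistake requires a difference in local sequence, and your site carries the same acceptor and flanks to both positions. Threonine versions would answer a separate question, so compare directly.

Expect a small difference. At about 13 to 43 residues downstream, JNK1 responds mainly to the flanks and acceptor, favouring serine, while the large positional penalty falls on upstream sites. Other labs have had mixed results, and your comparison will check the spacing claim for your scaffold. Run replicates with one kinase batch, fit each curve to p(t) = 1 − exp(−kt), and report the ratio with its uncertainty.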